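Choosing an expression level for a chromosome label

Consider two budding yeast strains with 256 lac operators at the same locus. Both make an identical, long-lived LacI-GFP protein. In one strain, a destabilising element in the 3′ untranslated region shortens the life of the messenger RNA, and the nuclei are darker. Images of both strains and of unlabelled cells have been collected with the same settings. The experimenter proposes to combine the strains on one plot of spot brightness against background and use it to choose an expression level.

Combining the strains is appropriate. Cells with equal free concentrations can differ in occupancy when one protein is degraded while bound to DNA. In that case Kd,app = (koff + kdeg)/kon, with degradation adding to dissociation in the numerator and the association rate constant in the denominator. This is why a degron on a slowly dissociating repressor can greatly dim its spots.

Here the short-lived molecule is the messenger RNA. Its decay reduces synthesis, much as a weak promoter does, and removes no repressor from the operators. Both strains make the same stable protein, so they occupy different parts of one binding curve. The ordinary analysis can proceed.

1. Pool the cells, check that they span a wide expression range, and subtract the autofluorescence measured in unlabelled yeast.
2. Measure each cell's integrated spot intensity above local background, together with the integrated intensity of a nuclear ring surrounding the spot.
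3. Identify the level at which spots no longer brighten with increasing background. At two molecules per operator, take this plateau to represent N = 512 molecules.
4. Convert ring intensity to free concentration using C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number). One cubic micrometre is 10⁻¹⁵ litres.
5. Fit a single curve, spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), allowing n to vary. If even the darkest nuclei have saturated spots, the data give only an upper bound on Kd,app.
6. Adopt the lowest expression that keeps spots close to the plateau.

The routine calibration checks still apply. A shorter array should give a proportionally lower plateau, and calculated concentrations should agree with tagged proteins of known abundance. If the plateau represents incomplete occupancy, the fitted Kd will be too high.

Provided its spots lie near the plateau, the strain with darker nuclei is the better choice and needs no redesign.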